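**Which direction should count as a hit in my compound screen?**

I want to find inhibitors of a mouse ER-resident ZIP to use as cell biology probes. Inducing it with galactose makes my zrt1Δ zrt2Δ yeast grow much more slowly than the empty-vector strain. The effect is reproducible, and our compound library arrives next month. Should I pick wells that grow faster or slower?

**Best answer:** Your ZIP empties ER zinc into the cytosol, where it can apparently become excessive despite the uptake deletions. Inhibitors might therefore speed growth, but establish the cause first. Plate both strains on galactose with and without membrane-permeant TPEN (20 µM, or less if controls struggle). Look for improvement in the ZIP strain itself, which expression stress should not produce. Worsening with added zinc is weaker evidence, since unrelated stresses accumulate. If TPEN rescues, pick faster wells and exclude compounds that reduce expression. This rests on one transporter, so include a transport-dead control.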